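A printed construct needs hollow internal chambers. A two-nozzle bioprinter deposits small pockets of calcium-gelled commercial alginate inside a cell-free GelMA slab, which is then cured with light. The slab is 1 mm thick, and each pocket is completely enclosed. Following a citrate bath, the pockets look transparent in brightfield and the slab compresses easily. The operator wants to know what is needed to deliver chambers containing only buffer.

Shorten the alginate before formulating the ink, and confirm its removal by fluorescence. A pocket of dissolved alginate looks as transparent as one filled with buffer, and either leaves the slab soft. Citrate only takes away the calcium. With no outlet, the polymer must pass through cured GelMA, where chains of around 170 kDa can be retained for days.

Heat sodium alginate at 20 mg/mL in water for three days at 80 °C, covered and stirring, to bring it toward 16 kDa. Recover it by dialysis at a 3.5 kDa cutoff and freeze-drying. Recheck print settings, since the solution will be thinner. After curing, soak the slab for 48 hours in 55 mM sodium citrate in phosphate-buffered saline at 37 °C, and rinse well.

Success varies from lab to lab, and no molecular weight threshold is established. Print test slabs with fluorescein-labeled alginate, both treated and untreated, and image the deepest pockets before and after soaking. Prolong the bath if they still glow, and retest whenever the slab becomes thicker or denser.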